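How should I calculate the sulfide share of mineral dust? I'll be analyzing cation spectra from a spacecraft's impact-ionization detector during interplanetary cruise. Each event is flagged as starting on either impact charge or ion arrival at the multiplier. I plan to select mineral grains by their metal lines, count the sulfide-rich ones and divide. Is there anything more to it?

Split your counts by that flag first. Ion triggering omits the triggering species and anything lighter, and in such detectors a recognized subtype can cluster in one mode, which pooling would conceal.

If both modes give similar sulfide shares, divide as planned. If sulfides cluster in impact-triggered events, also calculate their share among impact-triggered mineral spectra alone. That figure isn't automatically truer, as sulfides might simply trigger on impact more readily. Report it beside the pooled share, and keep the conclusions that survive with either number.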